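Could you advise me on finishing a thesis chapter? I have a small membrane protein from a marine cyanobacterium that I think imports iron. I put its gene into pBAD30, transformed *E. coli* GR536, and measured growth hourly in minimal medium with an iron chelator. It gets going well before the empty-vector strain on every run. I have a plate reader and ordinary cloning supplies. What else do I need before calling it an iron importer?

You first need to show that your empty-vector strain is a fair comparison. GR536 carries the prophage ϕ80, and unmodified pBAD30 promotes early lysis in it. Cloning into the vector can relieve this, so your head start could appear without any iron import.

1. **Expand the controls before anything else.** Run your construct and empty vector with untransformed GR536, a vector carrying an unrelated gene or lacking its cloning site, and an inactive mutant if you can design one. Leave ampicillin out of the untransformed culture. If empty vector is the only laggard, your advantage is probably artificial.

2. **Set the reader to six-minute intervals.** View the curves on a linear scale, concentrating below OD600 0.25 or so. With hourly points, a dip and recovery can pass for a long lag.

3. **Include iron-replete wells.** A collapse that survives supplementation points away from iron starvation.

4. **Look for released phage.** Pellet samples from around the stall, dilute the supernatants in tenfold steps, and spot them on a ϕ80-sensitive strain in soft agar. Multiply plaques by fold dilution and divide by millilitres spotted to obtain PFU/mL. A matched Δ*fhuA* lawn should give no plaques if it is ϕ80, and genome sequencing can confirm the prophage. Plate for viable cells alongside, because titres can be high despite nearly normal growth.

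5. **Rebuild the comparison.** Reduce lysis by excising the host's FRT-flanked resistance cassettes with FLP, and use the inactive or cloning-site-deleted plasmid as your baseline. The prophage is still present, so check that this baseline has no early collapse and matches untransformed cells.

6. **Retest your gene.** An advantage over validated controls specifically under iron limitation supports complementation. Calling it an importer requires direct iron-uptake measurements.

Your idea may still be right. The lysis mechanism is unknown, and evidence on unrelated inserts is limited to one gene, so let your own controls decide.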